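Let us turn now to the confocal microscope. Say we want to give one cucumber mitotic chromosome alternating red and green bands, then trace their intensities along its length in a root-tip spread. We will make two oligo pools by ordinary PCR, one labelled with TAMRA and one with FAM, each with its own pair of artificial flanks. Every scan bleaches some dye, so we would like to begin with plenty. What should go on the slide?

Count the sequences available for binding. Each pool has two flanks, but a PCR product has two strands, which makes four. They remain accessible after hybridization. If you add just one labelled secondary oligo per flank, you leave two of those sequences unused, whichever microscope collects the light.

So supply both flanks and both reverse complements. You will object that these anneal to each other. Some do, yet four secondaries still paint cucumber mitotic chromosomes more brightly than two, and about as well as single-stranded probes with two. That advantage is established with TAMRA, and the method works with FAM as well.

Have every secondary labelled at both ends with the dye of its pool, and premix them as a 10 μM working solution. The hybridization mix takes 10 μL deionized formamide, 2 μL 2× SSC, 4 μL 50% dextran sulphate, 1 μL probe and 1 μL secondaries. For our banded chromosome, leave both pools double-stranded, denature them with all eight secondaries, and hybridize overnight at 37 °C.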